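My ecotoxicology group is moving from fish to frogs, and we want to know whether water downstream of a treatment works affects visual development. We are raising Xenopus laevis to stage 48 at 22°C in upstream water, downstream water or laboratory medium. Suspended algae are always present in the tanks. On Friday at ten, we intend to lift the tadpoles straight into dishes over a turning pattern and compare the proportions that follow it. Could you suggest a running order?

Your running order should begin on Thursday at ten. Transfer every group to clean tanks of its own water, filtered alike to remove edible particles, and add no algae until testing ends. Tadpoles filter food from suspension, so merely skipping a feed leaves them eating. Taken straight from green water, many may hang motionless, and differences in activity could pass for differences in eyesight. Constant food is appropriate for avoidance training, but works against you here.

On Friday, put three to five animals in each food-free 15 cm dish, with the pattern turning at about 18 degrees per second. At 15 minutes, classify each as clockwise, counterclockwise or other. Reverse for another 15 minutes, classify again, and average the proportions following. Then restore the algae.

If a group scores poorly, count its stationary animals and look for residual food before implicating the river.

A day's fast is a working convention whose benefit has not been quantified, and animals at 22°C may get hungry sooner than cooler ones. Rehearse with spare tadpoles to verify good health and steady swimming.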